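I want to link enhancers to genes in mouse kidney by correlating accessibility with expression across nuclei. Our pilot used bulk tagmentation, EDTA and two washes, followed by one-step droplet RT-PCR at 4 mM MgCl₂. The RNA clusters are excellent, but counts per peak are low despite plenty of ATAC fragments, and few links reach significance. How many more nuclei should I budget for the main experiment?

Plentiful fragments with sparse peaks can arise inside the droplet. Tn5 and free adapters apparently persist through washing, so the magnesium that boosts your RNA also promotes off-peak fragments, weakening correlations. Address that before budgeting. Repeat the pilot at 4 mM, premixing 1 µM unamplifiable decoy duplex to absorb Tn5 and 0.5 µM 3′-blocked oligo complementary to its adapter (final concentrations). Expect the fraction of reads in peaks to approach that of a 2 mM control, with RNA yield preserved. Confirm this in kidney at matched depth, alongside your current mix, then estimate nuclei numbers from the cleaner data.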